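Turning an activity down seldom removes it, and enough stimulation can make the remainder conspicuous.

Consider mouse fibroblasts immortalised with the viral protein large T, which restrains the damage-response regulator p53. They are often treated as p53-free. Yet prolonged, severe DNA damage switches on p53's target genes, probably because so strong a signal activates enough of the protein.

In worms, deleting part of a gene's promoter can disrupt behaviour while sparing a phase of a neuron's calcium response that complete gene loss abolishes. Residual expression is one possibility, but the cause is unknown. What the cases share is an impairment mistaken for an absence.

Exercise.

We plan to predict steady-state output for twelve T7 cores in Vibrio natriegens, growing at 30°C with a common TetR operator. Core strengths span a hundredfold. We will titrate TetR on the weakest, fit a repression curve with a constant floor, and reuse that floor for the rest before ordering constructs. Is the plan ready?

Solution. TetR is the partial restraint, like large T, and core strength is the stimulation. Calibrating on the weakest core resembles testing the fibroblasts without damage. We should suspect that stronger designs will be much leakier than forecast.

Neither parallel gives the size. In E. coli, the leak that survives saturating repressor is proportional to x, polymerase level divided by the core's activation constant. Revise the plan to test this in Vibrio, using

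G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Fit background β, maximum α and exponent m without repressor, and calibrate each core at subsaturating polymerase. Titrate repressor R at fairly strong drive for K_R, n and the operator's δ = (floor − β)/x. Before ordering the full set, try a very different core and another polymerase level. Their floors, minus background, should share one line through the origin against x.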